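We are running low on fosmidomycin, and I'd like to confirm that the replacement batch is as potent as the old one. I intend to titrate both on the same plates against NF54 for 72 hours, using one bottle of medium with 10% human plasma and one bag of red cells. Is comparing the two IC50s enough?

Yes. Plasma lipids blunt fosmidomycin, which confounds comparisons when the lipid supply differs between assays. Your two batches will meet the same parasite line, bottle of medium and red cells, so background salvage is equal for both, wherever it comes from. Delipidating plasma would add nothing to this decision.

Go ahead in your standard medium, with replicate curves and drug-free wells. Divide the new batch's IC50 by the old one's, and accept the replacement if the ratio is within your normal assay error of one.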